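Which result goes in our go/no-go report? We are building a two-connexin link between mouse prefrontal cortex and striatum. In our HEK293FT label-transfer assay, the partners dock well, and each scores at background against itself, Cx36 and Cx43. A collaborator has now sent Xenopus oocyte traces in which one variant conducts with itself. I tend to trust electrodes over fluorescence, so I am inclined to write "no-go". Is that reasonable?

Write "pending mammalian recordings". Your assays differ in host as well as readout, and a connexin can self-couple in oocytes without doing so detectably in mammalian cells or animals. Support for that is limited to one variant, so settle your own case by putting electrodes on mammalian cells.

Use a line lacking both Cx43 and Cx45 so that native currents cannot conceal a leak, and confirm that your proteins reach the membrane. Record about ten pairs for each self-pairing, the mixed pairing and untransfected controls. Hold at −45 mV and step one cell from −160 to +70 mV. At the largest voltage difference, compare junctional currents with controls using rank-sum tests adjusted for multiple comparisons.

Report "go" if only the mixed pairing exceeds background and the uncertainty excludes self-coupling large enough to affect your circuit. Report "redesign" if self-coupling appears here as well. The oocyte traces remain useful for gating and rectification.

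After a "go", include mice expressing each variant alone on both sides, and record directly from neighbouring neurons if weak coupling would matter.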